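A cell biologist naturally assumes that a drug stimulating autophagy, the cell's recycling process, will raise its marker LC3. But autophagy also destroys LC3, and in cells that already recycle briskly, an effective drug can lower it.

Pharmacologists meet the reverse. Blocking a cell's other nucleoside transporters can raise the uridine found in control cells, as though uptake had increased, possibly because uridine cannot escape. In both cases, a reading taken for input also depends on removal.

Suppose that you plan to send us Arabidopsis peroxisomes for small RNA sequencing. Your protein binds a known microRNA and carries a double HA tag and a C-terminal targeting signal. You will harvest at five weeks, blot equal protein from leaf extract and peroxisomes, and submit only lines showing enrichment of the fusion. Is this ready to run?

Your screen treats what remains as a record of what entered, so anything cleared quickly will look undelivered. Import corresponds to LC3 formation or uridine uptake, and loss from the organelle to clearance or escape. You could therefore discard working lines.

An HA-tagged fusion can deliver RNA efficiently and be abundant in extract, yet barely appear in peroxisomes, even with an antibody against the protein itself. Degradation or export may be responsible, though the evidence is thin.

Please change the screen first. Purify targeted and matched untargeted lines together, from about 20 grams of fresh leaves each. Confirm comparable marker recovery and the microRNA's presence in both extracts. Blot the fusion separately, with more peroxisomal protein than for the marker. Submit lines whose peroxisomes reproducibly contain the microRNA only with targeting, however weak their band.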